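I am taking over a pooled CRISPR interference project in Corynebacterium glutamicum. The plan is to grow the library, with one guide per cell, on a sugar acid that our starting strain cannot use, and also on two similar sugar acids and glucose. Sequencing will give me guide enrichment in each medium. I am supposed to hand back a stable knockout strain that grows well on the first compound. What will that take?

My guide counts will tell me who outgrows the rest of the library. If nearly everyone else is stalled, a very slow grower could dominate. So my first construct is a clean deletion of the leading gene, tested in replicate against the parent on the target alone.

With one guide per cell, I also learn nothing directly about pairs. In Ralstonia on glutarate, the transposon winner barely grows as a deletion, a weakly enriched repressor deletion does not grow at all, and the double grows robustly. That is one pair in one strain, so for knockdowns in my organism it is only a reason to test.

I will therefore keep the faintly positive regulators. If my first deletion grows poorly, I will pick one that is strongly enriched on a similar sugar acid but not glucose, with catabolic neighbors to support it. Then I will compare parent, both singles and double for lag, rate and final density, including on the similar compounds.

If the first deletion is good enough, I stop there. Otherwise, neither gene gets dropped until I have grown the double.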